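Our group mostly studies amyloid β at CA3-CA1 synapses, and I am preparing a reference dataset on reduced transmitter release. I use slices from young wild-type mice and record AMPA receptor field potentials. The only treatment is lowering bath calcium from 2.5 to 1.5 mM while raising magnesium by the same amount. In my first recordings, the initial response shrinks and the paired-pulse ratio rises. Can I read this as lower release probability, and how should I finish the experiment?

The standard paired-pulse comparison is the natural first choice, and it is the right one here.

Extra caution applies when tissue is exposed to amyloid β, because an unchanged ratio can then accompany altered release. Resting desensitization of AMPA receptors by oligomers is one proposed reason. It is unreplicated, and labs differ on how desensitization affects the ratio, so check with release imaging when you do such experiments. Your present slices are wild-type and receive only a change in calcium and magnesium. No amyloid treatment is acting on their receptors, and reduced calcium entry is a well-established way to lower release. Proceed as usual.

1. Choose a stimulus that gives a clear field response without a population spike. Hold its strength and the bath temperature constant.
2. Deliver a pair every 20 to 30 seconds until you have at least 10 minutes of stable baseline. Include intervals of 25, 50 and 100 ms.
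3. Switch to the low-calcium solution, wait for the first response to plateau, and collect the same series.
4. Inspect the fiber volley. It should stay roughly constant, showing that you are recruiting a similar number of axons.
5. Return to the original solution and confirm recovery. Interleave some slices kept in that solution throughout to measure drift.
6. For each condition and interval, divide the mean second slope by the mean first slope. Avoid averaging ratios from single sweeps, because small first responses can inflate them.
7. Compare the changes with those in the control slices. Report effect sizes and confidence intervals, accounting for slices taken from the same animal.

If the first response falls, the ratio rises, and both recover on washout, report that the results support reduced release probability. You do not need imaging or a desensitization blocker to complete this dataset.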